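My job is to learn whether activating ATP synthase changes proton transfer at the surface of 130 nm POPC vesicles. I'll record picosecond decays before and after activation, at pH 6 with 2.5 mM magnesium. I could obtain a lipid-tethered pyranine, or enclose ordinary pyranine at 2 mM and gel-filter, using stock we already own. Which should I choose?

The obvious worry is too little protonated dye, but pH 6 is comfortably below trapped pyranine's pKa of about 7.1.

What bothers me is that the second option leaves a soluble molecule beside a vast surface, with nothing fixing where it sits. Lots of weak contacts can draw such a molecule out of free solution and change what an assay means. Molecular tweezers, which block protein binding, can stick to pull-down beads and so seem not to work at all.

My equivalent of the resin is the inner leaflet. Trapped pyranine transfers at about 5 ns⁻¹ instead of the bulk 9, probably because it interacts with that lipid. It is tempting to think this gives me a surface probe for free. But association doesn't tell me what the dye senses, and the limited evidence is that its decay stays unchanged on activating the enzyme, while tethered dye speeds up severalfold. I would wrongly report that nothing happens.

So I'll get the tethered probe, and compare resting and active enzyme, with protein-free vesicles given the same additions. If I run trapped dye alongside, I'll filter it immediately beforehand, since outside dye swamps the slow decay, and let its fit float from 5 ns⁻¹ against its own protein-free baseline. Conclusions about the interface will come from the tethered probe alone.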